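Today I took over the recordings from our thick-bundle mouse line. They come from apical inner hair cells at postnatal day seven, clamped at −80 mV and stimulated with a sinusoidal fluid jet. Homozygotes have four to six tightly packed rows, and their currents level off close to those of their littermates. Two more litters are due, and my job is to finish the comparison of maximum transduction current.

These currents arise when fluid deflects the stereocilia and tensions their tip links, so each trace counts only the channels that the movement opens. A thick bundle can move poorly, probably leaving some rows barely stimulated. Turning up the jet can pull the rows apart and abolish their response. Either way I would read low, and a mutant with more current could look just like its littermates. I can't settle this from the plateau.

What I need most is an excitatory offset at a safe sinusoid amplitude. I'll program five cycles at 50 Hz, a 100 ms step toward the tallest row, and the same five cycles again, resting several seconds between sweeps. Those settings are only first guesses. On pilot cells I'll note which drives separate rows, and try the second burst both during the offset and just after it. Then I'll use one timing for both genotypes.

For each cell, I'll watch the bundle and raise the sinusoid until the current levels off, always staying under the damaging drive. I'll leave it there, add a step of about a quarter of its peak drive, and enlarge the step cautiously until the second response grows no further, provided the rows stay together.

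I'll tabulate mean peak-to-peak currents I1 and I2 and compare R = I2/I1 between genotypes. Above one, the first burst probably missed current. Near one with flat peaks, saturation is plausible. Below one, I'll suspect adaptation, rundown or injury. The largest reproducible current will be my estimate, marked as a lower bound if unsaturated.

Support for this approach is narrow, so I need stepless pairs to rule out simple repetition. With a held offset, I must also see the negative half-cycle still closing the channels. I'll end by repeating a small stimulus and drop any sweeps that follow splitting or lasting current loss. Even a clear gain won't tell me which rows hold the channels, or whether I reached them all.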